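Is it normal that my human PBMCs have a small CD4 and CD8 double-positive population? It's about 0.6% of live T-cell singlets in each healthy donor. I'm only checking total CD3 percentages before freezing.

Yes, that's normal. Healthy adults commonly have CD4 and CD8 double-positive cells at up to a few percent of their T cells, so 0.6% is unremarkable. They are mostly mature memory cells and tend to become more frequent with age. They're CD3-positive, so leave them in your total and go ahead with freezing.

For the pre-freeze record, I'd do the following:

1. Gate on singlets, live cells and then CD3-positive cells, without excluding anything on CD4 or CD8.
2. Note whether the percentage is of lymphocytes or all live PBMCs. T cells are typically about 45 to 70% of PBMCs, and a higher share of a lymphocyte gate.
3. Record viability and cells per vial, and use the same gates after thawing so that the numbers are comparable.

Keep the remaining cells moving towards the freezer while you run the stained aliquot, and add the DMSO medium only when you're ready to start cooling.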